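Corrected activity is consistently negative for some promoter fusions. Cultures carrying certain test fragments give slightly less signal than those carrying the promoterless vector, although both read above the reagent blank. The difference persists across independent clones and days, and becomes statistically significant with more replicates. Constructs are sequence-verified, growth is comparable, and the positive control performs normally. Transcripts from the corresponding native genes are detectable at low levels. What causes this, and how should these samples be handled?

Most likely, the promoterless vector has its own background, which your inserts reduce by interrupting readthrough, displacing a cryptic promoter or altering the reporter mRNA. Subtracting it can therefore erase a real weak promoter, and more replicates only measure that offset more precisely. Less likely causes are an opposing promoter within the insert or reduced plasmid copy number.

1. Report uncorrected activities beside the vector control, with confidence intervals. Keep negative differences in the analysis, but describe these fusions as "weak activity unresolved". Do not interpret them as repression or calculate fold changes from them.
2. For fragments that matter, use the same fragment with every candidate promoter facing the reporter inactivated as the baseline. For sigma-70 promoters, change the -10 element's conserved A at -11 to T, preserving length and junctions. Assay both together and subtract mutant from intact. A reproducible drop on mutation shows activity even below the vector level. No drop means none detected from those elements.
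3. To trace the deficit, reclone behind strong tandem terminators. If background falls and the deficit disappears, readthrough was responsible.
4. If the deficit persists, reverse the fragment to test for an opposing promoter, and compare plasmid copy number by qPCR. Trim away the opposing promoter or integrate in single copy, as appropriate.

Low native transcript levels are compatible with these results, since the promoters may be weakly active, need induction or lie further upstream in an operon. RT-PCR across the upstream gene junction and 5' RACE will show whether you cloned the right region and which -10 to mutate.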